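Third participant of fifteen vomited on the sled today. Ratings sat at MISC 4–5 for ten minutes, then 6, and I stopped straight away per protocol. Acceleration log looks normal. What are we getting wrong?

Most likely your stopping rule is too late. Symptoms can plateau and then avalanche from mild nausea to vomiting within half a minute, even after the sled stops, so three in fifteen is unsurprising. I'd stop at the first 5 or higher, or at 4 if avoiding vomiting outweighs the lost data. Take ratings every 30 seconds from 3 onwards, and have people call out changes immediately. Earlier stops may not prevent every case, so keep counting episodes and cover vomiting in the consent form.

People may also be underreporting, so remind them that any nausea counts as at least 6, and stop for pallor, sweating or repeated swallowing. Getting out can tip them over too, so keep them seated with their head still and a fan on.

Pause runs, tell your ethics committee and compare the three cases. Vomiting soon after 6 implicates the rule, earlier nausea admitted afterwards suggests underreporting, and vomiting on standing points to recovery. If it recurs, reduce the amplitude or exclude highly susceptible volunteers.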